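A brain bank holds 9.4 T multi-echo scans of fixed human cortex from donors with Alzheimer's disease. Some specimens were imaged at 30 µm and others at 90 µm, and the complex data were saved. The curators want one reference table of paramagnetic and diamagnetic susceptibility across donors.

A voxel sums complex signals, and DECOMPOSE-QSM fits them nonlinearly. Hence fit(average signal) need not equal average(fitted maps), and components need not shrink together. In fixed amyloid-bearing mouse cortex, coarsening raises the paramagnetic mean while lowering diamagnetic magnitude, mimicking extra iron.

Matching must therefore precede reconstruction. Crop fine k-space to 60 and 90 µm, keeping field of view and physical kernel sizes constant. Redo unwrapping, background removal, per-echo inversion and decomposition, and tabulate everyone at 90 µm. Human tissue may behave differently, so plot both components against voxel size within specimens.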